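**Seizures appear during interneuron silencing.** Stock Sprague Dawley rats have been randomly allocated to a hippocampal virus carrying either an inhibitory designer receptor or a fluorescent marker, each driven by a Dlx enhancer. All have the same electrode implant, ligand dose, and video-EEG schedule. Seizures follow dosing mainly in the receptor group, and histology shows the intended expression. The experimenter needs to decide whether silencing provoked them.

Most people would first compare seizure rates between the receptor and marker groups, and here that is correct. Group comparisons mislead when only the treated animals carry a driver insertion such as Vgat-FlpO, whose carriers can seize after surgery alone. That situation calls for carrier controls and baseline EEG. These rats carry no driver allele, and their operations and ligand exposure match. Score the recordings blind, calculate each rat's seizures per hour over the same post-dose window, and report the group difference with a confidence interval. A clear excess supports the conclusion that silencing provoked seizures.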